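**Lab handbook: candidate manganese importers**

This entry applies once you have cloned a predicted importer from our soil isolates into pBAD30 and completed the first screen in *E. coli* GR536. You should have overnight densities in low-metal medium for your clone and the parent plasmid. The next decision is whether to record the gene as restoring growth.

Recording a positive now could credit the gene with an effect of cloning alone. Uninterrupted pBAD30 drives lysis by the ϕ80 prophage in GR536, and even an unrelated insert can relieve it.

1. Add host-only and inactive-insert cultures. These expose a harmful vector, whereas extra replicates merely repeat the error.
2. Record OD600 every six minutes and use a linear scale. Stalls below about 0.25 can vanish by morning.
3. Run metal-replete wells too, because a collapse there is unlikely to be starvation.
4. Titre cleared supernatant from the stall on a sensitive strain, and count viable cells alongside. Abundant phage can coexist with almost normal growth.
5. Adopt an inactive-insert or cloning-site-deleted control, and excise the host's FRT-flanked resistance cassettes with FLP. Both changes lessen lysis.
6. Confirm that this control matches the host-only curve, since the prophage is still present.
7. Retest your clone in that host. Record rescue only for an advantage specific to low metal. Calling it a manganese transporter also requires uptake data, because growth is indirect evidence.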